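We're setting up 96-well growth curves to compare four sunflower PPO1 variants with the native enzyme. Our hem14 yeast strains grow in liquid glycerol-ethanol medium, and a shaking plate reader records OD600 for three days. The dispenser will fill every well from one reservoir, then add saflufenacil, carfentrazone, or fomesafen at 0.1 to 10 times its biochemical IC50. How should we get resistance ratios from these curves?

That layout may give you flat dose responses for every strain. In broth, as on agar, the inhibitor must reach PPO inside a living cell, and the necessary dose can exceed the biochemical IC50 several hundredfold. One reservoir also imposes one pH on compounds with opposite preferences.

Use two reservoirs, buffered at pH 3 and pH 6, and devote the first run to the native enzyme. Test twofold dilutions of every compound in both media. Bracket 500 µM for saflufenacil, which favors pH 3, and 100 µM for carfentrazone, which favors pH 6–7. Those figures come from agar, so your liquid values may differ. Include solvent controls at each pH and cell-free herbicide wells, since precipitate adds to OD600. Recheck pH at the end.

For each herbicide, adopt the medium in which the upper doses almost stop the native strain. Then normalize growth rates to matched controls and divide each variant's half-inhibitory dose by the native value. This ratio describes yeast only.

Should fomesafen leave the native strain growing in both media, report no ratio and test purified enzymes.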